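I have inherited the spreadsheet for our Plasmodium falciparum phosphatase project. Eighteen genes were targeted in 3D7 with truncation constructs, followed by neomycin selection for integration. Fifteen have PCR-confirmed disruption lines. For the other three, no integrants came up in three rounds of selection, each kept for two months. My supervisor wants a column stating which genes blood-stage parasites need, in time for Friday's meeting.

First I will enter "Undetermined (no integrants recovered)" for those three and keep them out of the essential count. All those months of selection feel persuasive, but a bad construct or stubborn locus would have spoiled every round alike.

I should allow for about one dispensable gene in six failing, which would account for all three. That figure is poorly established, so I will check our own record with known dispensable targets. If essential genes always fail, the chance that a failure is essential is p / [p + (1 − p)f]. With a technical failure rate f of 1/6 and a guessed essential fraction p of 0.1, I get only 40%.

Next I will search for verified knockouts, keeping transposon predictions in their own column. Whatever remains needs DiCre excision of the catalytic region, confirmed by PCR and by protein loss if detectable, then about four cycles alongside mock-treated parasites. If proliferation stops, ideally in independent clones, I will write "Essential". If it continues, I will write "Dispensable in vitro" and record growth separately.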